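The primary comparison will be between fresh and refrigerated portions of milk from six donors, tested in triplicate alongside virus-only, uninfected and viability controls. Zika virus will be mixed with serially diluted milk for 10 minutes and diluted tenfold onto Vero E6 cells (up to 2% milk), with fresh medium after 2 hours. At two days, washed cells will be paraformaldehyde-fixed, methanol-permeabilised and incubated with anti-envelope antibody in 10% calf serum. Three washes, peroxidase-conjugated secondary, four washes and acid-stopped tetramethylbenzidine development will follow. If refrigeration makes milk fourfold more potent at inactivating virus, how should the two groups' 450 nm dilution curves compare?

If your curves misled you despite good controls, I would first look for something milk adds to the signal that virus-only and uninfected wells lack. Milk has peroxidase activity and can stick to plastic, so it could develop the substrate and hide inactivation. Here, though, it is at most 2%, is removed after two hours, and is followed by two days in fresh medium, fixation, methanol and many washes. Enough activity surviving to shift a curve fourfold is very unlikely. Residual milk antibodies masking the envelope protein are similarly implausible, since you detect antigen made after the milk has gone.

The other candidate is an effect on the cells. Refrigeration lets lipases release fatty acids, which can damage cell membranes as well as viral envelopes. Your viability controls should reveal substantial injury. A subtler block to entry could escape them, but the virus meets tenfold more concentrated milk than the cells do, so direct inactivation is the likelier cause.

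You should see absorbance at 450 nm rise from near the uninfected background towards the virus-only level as the milk is diluted, with the refrigerated curve shifted about fourfold towards greater dilution. For example, if fresh milk halves the signal at 1:20, refrigerated milk should do so near 1:80. Refrigerated samples will read lower through the transition, and the curves will converge at any shared plateaus. Compare background-subtracted midpoints within each donor, since the absorbances themselves need not differ fourfold.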